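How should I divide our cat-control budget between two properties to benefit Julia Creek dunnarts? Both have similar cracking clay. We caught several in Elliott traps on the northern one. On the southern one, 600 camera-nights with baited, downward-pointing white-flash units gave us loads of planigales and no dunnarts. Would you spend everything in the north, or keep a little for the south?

Box-trap the southern property before you divide the money. It could hold as many dunnarts as the northern one. Cameras set like yours may pick up this species only a tenth as often per night as Elliotts, and planigale visits cannot tell you whether dunnarts will approach.

Work out your chance of finding a resident population as P = 1 − (1 − p)^n. Here n is working trap-nights, and p is independent detections per trap-night for this species, with that equipment, where it is known to live. Using ballpark values of 0.0005 for cameras and 0.005 for Elliotts, 600 nights gives about one chance in four against about 95%. Your zero was the likeliest outcome even with dunnarts present, so report it as inconclusive, with that probability.

Try 100 traps, 50 m apart, baited with peanut butter and bacon for seven nights in the cool, dry season. Allow for repeat sessions, since one can miss them.

Those rates rest on thin evidence, and other teams' experience varies. Check them by alternating both methods up north, taking the camera bait away while you trap.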